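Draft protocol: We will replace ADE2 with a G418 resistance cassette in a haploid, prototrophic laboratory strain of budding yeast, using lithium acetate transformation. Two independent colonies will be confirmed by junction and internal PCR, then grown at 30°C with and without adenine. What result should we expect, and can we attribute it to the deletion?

Comments: The mutants must multiply before they are judged, which can favour cells carrying a second change that eases the first. In heterozygous diploids, separate PCR-confirmed nulls can all lose heterozygosity over much of a chromosome, possibly because the rest die. Their agreement then proves neither dispensability nor function, and their genomes need comparing with the parent and control edits.

That requires two differing homologs, however, and a haploid has only one of each chromosome. Expect viable adenine auxotrophs, and proceed as drafted.

1. Confirm both junctions and the absence of the coding sequence.
2. Plate both clones beside the parent on each medium.
3. Attribute a shared adenine requirement to the deletion.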